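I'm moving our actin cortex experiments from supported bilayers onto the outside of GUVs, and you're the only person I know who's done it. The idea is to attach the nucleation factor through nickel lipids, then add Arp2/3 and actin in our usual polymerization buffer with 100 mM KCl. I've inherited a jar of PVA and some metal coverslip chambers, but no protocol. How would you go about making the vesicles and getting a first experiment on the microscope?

I'd swell them on the PVA in sucrose, then dilute into your polymerization buffer. Check that the jar is fully hydrolyzed, high molecular weight PVA, since other grades dissolve more readily.

- Dissolve it at 5% in water at 90°C, coat coverslips thinly and dry for 30 minutes at 50°C.
- Spread 10 µl of 1 mg/ml lipid in chloroform (DOPC, 5 mol% nickel lipid, 0.1 mol% dye), then dry under vacuum for 30 minutes.
- Mount in a chamber and swell for 45 minutes in 300 µl of sucrose matched to your complete reaction's osmolarity, probably 220 to 250 mOsm. Collect gently with a cut tip.
- Incubate with 200 to 500 nM His-tagged nucleation factor for 15 minutes. Avoid EDTA and keep DTT low to protect the nickel.
- In a casein-blocked chamber, combine with 50 nM Arp2/3 and 2 to 3 µM actin (10% labeled), keeping the final KCl at 100 mM. Profilin helps suppress bulk polymerization.

Start imaging as they settle, and expect an actin rim within about 20 minutes. Run a control without nucleation factor alongside. If no rim forms, check recruitment with labeled factor before raising nickel lipid to 10%. If the cortex is too diffuse, add 10 to 25 nM capping protein.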